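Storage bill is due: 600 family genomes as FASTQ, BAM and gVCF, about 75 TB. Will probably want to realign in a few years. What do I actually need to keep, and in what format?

Keep one lossless CRAM per genome, plus the gVCFs. At 30x, expect roughly 10 to 20 TB in total, and you can regenerate FASTQ for realignment.

- Check that the BAMs retain unmapped reads, duplicates and original quality scores, without trimming or hard-clipped primary alignments. Otherwise, build the CRAMs from the FASTQs.
- Archive the exact reference FASTA, which decoding requires, with pedigrees, pipeline versions and checksums.
- Before deleting FASTQs and BAMs, compare read counts for every sample and test a few round trips using samtools collate followed by samtools fastq.

Put the CRAMs in cold storage with a second copy elsewhere, checking retrieval fees first. Keep the compressed, indexed gVCFs handy for joint calling.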